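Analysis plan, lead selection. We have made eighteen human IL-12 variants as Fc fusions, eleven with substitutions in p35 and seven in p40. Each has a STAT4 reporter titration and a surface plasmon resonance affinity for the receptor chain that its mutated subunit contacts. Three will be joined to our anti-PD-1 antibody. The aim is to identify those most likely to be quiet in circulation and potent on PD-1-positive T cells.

A quick ranking by potency and single-chain affinity could nominate variants that PD-1 targeting barely improves. A p35 variant may bind IL-12Rβ2 poorly yet still attach to cells, probably through p40 and IL-12Rβ1, leaving the antibody little to contribute.

The primary selection criterion will therefore be loss of binding to intact cells carrying both chains. We will titrate the antibody-free variants and wild type from 10 pM to 1 µM, detect Fc by flow cytometry, subtract receptor-negative background, and confirm on activated T cells. Variants will advance if binding is strongly reduced and signaling persists at high concentrations. Weak agonists that bind normally will be deprioritized. The p40 series will be run first.

For each lead, rescue will be reported as EC50(irrelevant-antibody fusion) / EC50(anti-PD-1 fusion). It must disappear on PD-1-negative reporters and decline with free blocking antibody. Because this selection rule rests on few designs, we will also fuse one weak variant with normal cell binding, for which we predict a ratio near one.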